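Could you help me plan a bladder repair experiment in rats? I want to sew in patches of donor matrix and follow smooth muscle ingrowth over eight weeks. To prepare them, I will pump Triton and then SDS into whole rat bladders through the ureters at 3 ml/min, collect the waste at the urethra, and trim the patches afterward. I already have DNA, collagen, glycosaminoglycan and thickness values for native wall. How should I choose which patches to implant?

Make your first trim before perfusion: take off the apex and let the detergent escape there. Otherwise the bladders will distend, and you will be choosing among thinned patches with roughly half their collagen, depleted glycosaminoglycans, and double or triple the DNA that open drainage leaves. Poor ingrowth could then reflect your processing. Watch each run, and reopen or extend the cut if the organ swells. This advice rests on limited data, so verify each batch, selecting patches with no nuclear staining and with matrix content and thickness near your native values.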